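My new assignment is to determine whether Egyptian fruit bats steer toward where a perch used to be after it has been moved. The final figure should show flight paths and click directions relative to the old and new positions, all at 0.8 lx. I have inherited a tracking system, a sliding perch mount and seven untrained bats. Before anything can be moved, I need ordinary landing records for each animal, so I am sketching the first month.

Most people would set 0.8 lx on day one so that practice matches the experiment. But I cannot probe a memory that never formed, and naive bats may still be failing after about a hundred dim trials apiece. Adding animals would probably just add failures.

So I will begin at around 28 lx, with the mount locked and unreachable food spread about as an odor control. After free exploration, I will vary the releases and allow three-minute breaks after landings. Each bat must reach 80% on two consecutive days, first in the light and then again at 0.8 lx in an identical layout. Landings after several passes will count.

Only then will I slide the perch 15 cm, on at most one mid-session trial daily, and look for paths or clicks aimed at its former position.

The case for lit training is still thin, so I will watch individual learning curves. My write-up must also say that the bats could have learned by sight, so it cannot claim a map built from echoes alone.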